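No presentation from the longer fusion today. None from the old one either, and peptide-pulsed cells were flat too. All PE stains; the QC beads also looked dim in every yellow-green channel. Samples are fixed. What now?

Suspect the cytometer's yellow-green laser first. Dim beads across all its channels point to low power, misalignment or a wrong laser delay, any of which could flatten PE, including your peptide control. Today's run says nothing about either fusion yet.

Keep the samples dark at 4 °C in buffer without fixative; they should last a few days. Show the core the QC report, confirm the laser is on and warm, clear any bubbles, and rerun the beads with a delay check. Alternatively, use another cytometer, or excite PE at 488 nm with a roughly 575 nm detector.

Once beads pass, run pulsed and unpulsed cells first. If they separate, run everything. If not, check the antibody on capture beads and repeat with fresh peptide, staining before fixation.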